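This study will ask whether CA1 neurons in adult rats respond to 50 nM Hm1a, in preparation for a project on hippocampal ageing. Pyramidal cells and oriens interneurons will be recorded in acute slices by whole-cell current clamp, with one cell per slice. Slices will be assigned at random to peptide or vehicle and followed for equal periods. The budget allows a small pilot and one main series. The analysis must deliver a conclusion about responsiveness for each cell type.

**Rationale.** Firing rate during long steps will not be the sole basis for a negative conclusion. In juvenile mouse CA1, it can miss Hm1a even while threshold falls and a constant synaptic input evokes more spikes. We expect a similar pattern in adult rats and will check it in the pilot.

The favoured explanation is that a threshold drop of a few millivolts recruits narrowly failing inputs with little effect on sustained discharge. Shocks could owe their sensitivity merely to operating near threshold, or additionally to dendritic amplification. Brief somatic pulses may therefore suffice and will be evaluated alongside them.

**Pilot measurements.** Cells will be held at −60 mV using at most ±50 pA, without synaptic blockers. The following tests will be interleaved.

1. Ten Schaffer collateral shocks will be delivered at 1 Hz, at an intensity giving four to six baseline spikes.
2. Somatic pulses of 10 ms will be set to fire the cell on about half of baseline trials.
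3. Threshold will be read at 10 mV/ms from 10 ms pulses at rheobase.
4. Spikes will be counted during 1 s steps.

All four will be repeated in peptide or vehicle. Most importantly, the stimuli for the two probability tests will stay at their baseline settings, because retuning would cancel the change being measured.

**Analysis.** For each endpoint and cell type, the effect will be the mean change in Hm1a minus the mean change in vehicle, with confidence intervals accounting for cells from the same rat. Individual cells will not be classified from ten trials. Fiber volleys and field EPSPs will be tracked throughout, and growth in either will flag a possible upstream contribution alongside changes in the recorded neuron.

**Decision.** The main series will use the simplest assay that separates peptide from vehicle in the pilot, with brief-pulse threshold retained in every recording.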